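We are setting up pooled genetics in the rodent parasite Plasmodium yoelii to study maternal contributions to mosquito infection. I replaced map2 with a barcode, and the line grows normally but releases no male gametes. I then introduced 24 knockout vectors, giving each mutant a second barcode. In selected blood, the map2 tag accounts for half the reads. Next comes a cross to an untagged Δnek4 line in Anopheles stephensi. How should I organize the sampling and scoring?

Everything you know about your donor was measured before fertilization, yet its map2 deletion will travel into the oocysts you plan to score. In P. berghei crosses to Δnek4, the Δmap2 barcode tends to become underrepresented and erratic in both oocysts and gland sporozoites, even when blood looks perfect. Support for that is slim and may not extend to your species, so let a pilot decide.

First, make a barcoded Δhap2 donor, the preferred choice in P. berghei, and pilot it with the same vectors alongside your current line.

Second, sample the blood used for feeding, no earlier than day 5 after transfection and after selection has cleared parasites without targets. Collect mature oocysts and then glands. The P. berghei timings are about days 12 and 21, but P. yoelii develops faster, so use your established schedule.

Third, compute B/(B + T) for every replicate and stage, where B is background reads and T is all target reads. Your two barcodes per mutant predict 0.5. Judge scatter against the blood replicates, and reject a donor whose share sinks or swings in mosquitoes. Do not assume that such a pattern is a sequencing failure.

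Fourth, screen with a donor that passes. Your pool size is reasonable for four replicates of roughly 50 mosquitoes, assuming around 20 oocysts each. Keep passages few, and flag mutants below about 1% of the input.

Fifth, divide each target's reads by T and compare each mosquito stage with its own feed. Using total reads would make targets appear to rise whenever the background fell. Even the corrected denominator leaves genetic interactions, which is why the donor comes first.

Finally, check that known transmission mutants drop out, test the pool in wild-type blood infections for background interactions, and validate hits clonally. Paternal alleles can mask defects after fertilization, and normal oocyst DNA does not guarantee that sporozoites formed.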